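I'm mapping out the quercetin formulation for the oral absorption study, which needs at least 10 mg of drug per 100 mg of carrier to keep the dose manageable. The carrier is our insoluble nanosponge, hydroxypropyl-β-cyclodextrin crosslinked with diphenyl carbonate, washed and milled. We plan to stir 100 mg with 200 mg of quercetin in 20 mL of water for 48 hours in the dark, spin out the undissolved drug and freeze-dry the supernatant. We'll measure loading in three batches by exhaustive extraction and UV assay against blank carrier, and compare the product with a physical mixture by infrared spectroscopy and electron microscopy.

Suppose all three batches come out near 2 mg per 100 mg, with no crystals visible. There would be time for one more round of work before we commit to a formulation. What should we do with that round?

A result of 2 mg per 100 mg would say more about the loading procedure than about your carrier's capacity. Stirring with excess drug and keeping the supernatant works for free hydroxypropyl-β-cyclodextrin because the complex dissolves and the surplus drug does not. Your crosslinked carrier is insoluble, so the spin is likely to send much of it, with whatever it has bound, into the pellet. You would be drying mainly the finest particles and a little dissolved quercetin.

Water also works against you. Quercetin dissolves at only a few micrograms per milliliter, and without dissolved cyclodextrin to carry it, it must reach sites inside the network from that very dilute solution. Adding more powder cannot raise the concentration, and I doubt longer stirring would close a fivefold gap.

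The assay is an unlikely culprit, since exhaustive extraction and a carrier blank cover trapped drug and background absorbance. Darkness limits light damage, and three matching batches argue against a handling accident, though they would share any flaw in the method. Seeing no crystals is expected after spinning them out, and does not show that the carrier is full.

Nor does the arithmetic rule out your target. One quercetin molecule per cyclodextrin would give roughly 20 mg per 100 mg before allowing for the crosslinker. Some cavities will be inaccessible, but the network can also hold amorphous drug between them, so 10 mg is plausible.

I would spend the round loading the same carrier from a solvent. Dissolve quercetin in ethanol, soak the nanosponge at 10, 15 and 20 mg per 100 mg, then evaporate, dry thoroughly under vacuum and keep all the solid. I am fairly confident this is a better test of the carrier, but less sure that all the drug will stay dispersed.

Because evaporation retains everything you add, the loading figure alone will no longer prove success. Compare each product with its physical mixture by powder X-ray diffraction, since microscopy can miss small crystals, and by dissolution in simulated intestinal fluid. Commit to the lowest loading that meets your dose, shows no crystalline drug and dissolves better than the mixture.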